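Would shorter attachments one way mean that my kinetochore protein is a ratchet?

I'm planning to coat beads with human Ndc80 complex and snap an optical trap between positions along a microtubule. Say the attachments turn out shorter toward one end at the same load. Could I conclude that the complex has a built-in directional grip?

You would have shown asymmetry under jumps. A non-cross-linked mouse dynein stalk fusion shows that too, yet has none detectable under slow ramps, making this a risk worth checking for Ndc80.

Using the same preparation, fix the trap and sweep the stage both ways at a nominal 5.6 pN/s. For attachments starting unloaded, calculate off-rates above 0.5 pN as actual loading rate times rupture-force probability density divided by surviving fraction. Compare each direction at forces both assays cover well. If they match, keep using jumps there. Otherwise, report both and call the asymmetry protocol dependent.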